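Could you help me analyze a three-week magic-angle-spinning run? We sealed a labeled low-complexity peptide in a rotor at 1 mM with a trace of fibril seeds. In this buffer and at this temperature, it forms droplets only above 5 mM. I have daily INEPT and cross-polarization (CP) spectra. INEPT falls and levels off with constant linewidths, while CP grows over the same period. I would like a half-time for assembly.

An ordinary decay fit suits your experiment. That approach can fail in aging droplets, where solid may form within hours while the remaining liquid later gives stronger, sharper INEPT peaks, probably through faster tumbling. Reports of that effect are mixed, so check for it if you ever work above the droplet threshold.

Your peptide, however, is at one fifth of that threshold. It has no dense liquid phase whose viscosity could fall, and your steady linewidths agree with that. Proceed as follows.

1. Integrate INEPT peaks from residues that enter the fibril core, since flexible ends may stay visible after assembly.
2. Fit I(t) = P + A × exp(−kt), where P is the plateau, A is the amplitude lost and k is the apparent rate constant. Allow roughly 10% uncertainty between sessions.
3. Inspect the residuals. If they show no trend, report ln(2)/k as the half-time. If there is a lag, use a sigmoid and report its midpoint.
4. Compare this with the half-time of CP growth, and repeat with a fresh preparation to estimate reproducibility.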